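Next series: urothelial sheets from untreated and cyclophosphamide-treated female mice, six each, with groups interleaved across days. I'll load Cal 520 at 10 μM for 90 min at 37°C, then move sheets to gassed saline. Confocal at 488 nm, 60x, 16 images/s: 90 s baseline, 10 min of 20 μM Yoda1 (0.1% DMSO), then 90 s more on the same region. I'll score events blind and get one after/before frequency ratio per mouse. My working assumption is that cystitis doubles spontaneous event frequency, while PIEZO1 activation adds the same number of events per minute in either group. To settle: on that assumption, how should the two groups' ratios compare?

The cyclophosphamide group should have the smaller after/before ratio, with both groups above 1. Its excess over 1 should be about half that of the untreated group.

If the untreated baseline is f events per minute and Yoda1 adds d, the untreated ratio is 1 + d/f. With cystitis, it is (2f + d)/2f, or 1 + d/(2f). For example, a baseline of 10 and an addition of 20 gives 30/10 = 3 in untreated tissue and 40/20 = 2 in inflamed tissue.

Could solvent, illumination or elapsed time upset that ordering? DMSO at 0.1% is normally well tolerated, the two recordings total only three minutes of imaging, and ten minutes is a short wait for tissue in gassed saline. These should be minor influences beside 20 μM Yoda1. Both groups also get identical exposure, interleaved across days. A shared proportional rundown would scale both ratios together, while a small shared addition of events would simply join d. Reversing the order would take a substantial drift specific to one group, which I have no reason to expect here.

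I'll therefore expect lower ratios across the six treated mice, with some scatter between animals. That would follow from their doubled baseline alone and would not indicate weaker PIEZO1 responsiveness. The after-minus-before differences from the same recordings should be about equal in the two groups.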